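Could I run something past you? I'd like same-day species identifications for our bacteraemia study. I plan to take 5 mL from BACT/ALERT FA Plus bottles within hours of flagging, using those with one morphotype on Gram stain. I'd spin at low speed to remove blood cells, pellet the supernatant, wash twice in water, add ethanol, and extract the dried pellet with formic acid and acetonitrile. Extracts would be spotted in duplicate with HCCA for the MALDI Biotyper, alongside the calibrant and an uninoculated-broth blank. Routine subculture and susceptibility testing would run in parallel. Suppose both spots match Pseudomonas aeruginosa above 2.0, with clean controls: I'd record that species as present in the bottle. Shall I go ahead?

The first thing I wonder about is whether a blood-culture extract can fairly be matched against a library built largely from cultured isolates. Haemoglobin and other host proteins can add peaks and suppress bacterial ions, and an uninoculated-broth blank would not reveal that, since it contains no blood. However, the differential spin and water washes remove much of this material, and the match rests mainly on abundant ribosomal proteins that persist across growth conditions. Residual blood is much more likely to lower a score than to create a convincing Pseudomonas aeruginosa fingerprint.

Next I consider the bottle. Charcoal can interfere badly with direct extraction, but FA Plus uses adsorbent polymer beads, which should settle with the blood cells. Some bacteria will be lost in that spin too, although a freshly flagged bottle usually holds enough Gram-negative rods, and too little biomass would show up as a weak or failed identification. The calibrant does not go through these steps, but its job is to set the mass axis, so it does not need to share the sample's recovery.

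A mixed culture is also possible, because two Gram-negative rods can look alike and the dominant one can mask the other. That would matter if you were calling the bottle pure. You are only recording that this species is present, and the parallel subculture gives any companion a chance to appear. Finally, some close relatives are hard to separate by MALDI, but P. aeruginosa is generally distinctive and well represented in the library, and you are leaving susceptibility to routine testing.

I would go ahead as planned. With both spots above 2.0 and clean controls, I think the risk of misidentification is low, and I am confident that recording P. aeruginosa as present in the bottle is justified.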